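Quality criteria in electrical recording are meant to establish that a current comes from the channel you think it does. For proton channels, we want a sizeable current that reverses at the predicted voltage. But certain small immune cells give tiny currents, with reversal skewed by leak, so many sound recordings would probably fail.

Now think of molecular motors, observed through beads that they spin. Insist on a neat circular track, and you throw away many working motors whose beads draw smudges. In both fields, a portrait of the best specimens has become a condition of entry. Try that on a sequencing plan.

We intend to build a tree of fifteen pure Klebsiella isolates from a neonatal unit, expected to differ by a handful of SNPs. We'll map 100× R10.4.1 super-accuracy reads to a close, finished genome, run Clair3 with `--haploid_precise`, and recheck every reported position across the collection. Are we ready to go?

What is our neat circle? It's the homozygous label, which seems a fair demand of a haploid organism. Yet Clair3 calls some real SNPs heterozygous, and the option quietly removes them. Lose one from all its carriers and our recheck never visits it. A branch can disappear.

Unlike those tiny currents, these SNPs can have excellent support, and we don't know why they're mislabelled. So lowering quality cutoffs won't help, and welcoming all heterozygous calls does more harm than good. Add PACU on the same alignments. Filter each caller separately, merge their sites, and recount in every isolate, with N unless both strands give a clear majority. Then build a tree from each caller's set, and treat conflicting branches as unresolved.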